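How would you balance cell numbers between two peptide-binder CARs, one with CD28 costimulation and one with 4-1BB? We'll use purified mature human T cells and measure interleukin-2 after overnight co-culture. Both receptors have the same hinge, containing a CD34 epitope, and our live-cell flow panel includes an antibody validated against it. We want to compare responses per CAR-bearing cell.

Many people would worry about native CD34 on blood progenitors, but your purified mature T cells lack it.

The subtler issue is whether you'd be counting a substitute for the working molecule, since substitutes can appear without it. When CD34 is made separately through P2A, one of two related constructs can stain well with hardly any CAR. Poor expression then passes for poor design, unless a CD3ζ western catches it beforehand.

That requires two proteins with separate fates. Your epitope is part of the receptor, so a live cell that stains has CAR on its surface, and losing the CAR would lose the signal. Stain both cultures, bring them to the same positive percentage with untransduced cells, and plate equal numbers of CD34-positive effectors.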